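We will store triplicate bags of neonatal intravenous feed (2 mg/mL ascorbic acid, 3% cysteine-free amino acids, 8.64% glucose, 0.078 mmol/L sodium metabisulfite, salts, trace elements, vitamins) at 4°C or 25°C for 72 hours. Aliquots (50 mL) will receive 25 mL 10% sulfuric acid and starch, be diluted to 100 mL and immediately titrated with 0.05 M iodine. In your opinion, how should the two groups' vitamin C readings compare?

Iodine titration measures reduced ascorbic acid, one mole per mole of iodine, and does not count dehydroascorbic acid or its breakdown products. A fresh 50 mL aliquot contains 100 mg, or about 0.57 mmol, requiring roughly 11.4 mL of titrant.

Metabisulfite also reduces iodine, so could it distort the comparison? Each aliquot contains about 0.004 mmol, which consumes twice that amount of iodine, or roughly 0.16 mL. That is only about 1.4% of the titre, and both groups start with it, so any difference it contributes will be smaller still. Cysteine is absent, and glucose does not react appreciably with iodine in acid. The titre will therefore track ascorbic acid well.

During storage, oxygen oxidises ascorbate, with copper and iron among the trace elements acting as catalysts. Warmth speeds both this reaction and oxygen entry through the plastic, although the size of the loss depends on the bag material and trapped air. After 72 hours, the 25°C bags should give lower vitamin C readings than the 4°C bags.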